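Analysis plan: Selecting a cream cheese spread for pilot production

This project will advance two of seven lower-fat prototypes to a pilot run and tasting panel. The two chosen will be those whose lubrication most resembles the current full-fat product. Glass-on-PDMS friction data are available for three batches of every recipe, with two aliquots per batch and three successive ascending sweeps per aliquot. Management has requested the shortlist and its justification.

Only the first sweep of each aliquot will enter the similarity score. Continued sliding is thought to release a fat film that reduces friction unequally among recipes. A shortlist based on pooled or final sweeps could therefore favour a prototype that resembles the reference only after breakdown.

First sweeps will be averaged within batches, then across batches, with between-batch standard deviations. Each prototype's score will be its mean absolute difference from the reference in friction coefficient at the boundary peak and at 3, 30 and 120 mm/s. The two lowest scores will advance. Gaps confined to the peak will be marked as possibly imperceptible.

Second and third sweeps will be averaged separately to describe shear stability, alongside each aliquot's fractional loss of peak friction, (μ₁ − μ₃)/μ₁. We will flag dips in raw first sweeps as possible early breakdown and report whether later sweeps reorder the candidates. A Newtonian oil on fresh pins will test for surface running-in.

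First sweeps have not been shown to predict mouthfeel better, so the panel will decide the sensory match.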